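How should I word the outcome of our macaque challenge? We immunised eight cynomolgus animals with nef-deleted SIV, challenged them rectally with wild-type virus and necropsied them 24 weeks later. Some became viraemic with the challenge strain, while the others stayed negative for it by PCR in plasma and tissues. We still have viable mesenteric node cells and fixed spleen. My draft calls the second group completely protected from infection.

Look for traces of Nef before making that claim, because an infection controlled months ago can escape PCR. Measure cytokine responses of node T cells to Nef peptides your vaccine cannot encode, subtracting the medium-only background. Also stain spleen with an antibody specific for wild-type Nef, scoring blind. Run both, since memory can outlast antigen.

Report aviraemic animals with reproducible traces as having probable controlled or cleared infection, separately from viraemic and wholly negative animals. These assays have little validation, so check them on vaccinated, unchallenged controls. Even negative results throughout mean only "no evidence of infection".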